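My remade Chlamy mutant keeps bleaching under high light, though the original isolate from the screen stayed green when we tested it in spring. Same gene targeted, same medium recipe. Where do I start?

Start by testing the original isolate, the remake and each one's parent side by side. My best bet is a genetic difference between the two mutants, but you first need to know that the spring result still holds. Grow all four in dim light to mid-log phase, match cell densities, and spot dilutions on the same plates. Keep one plate at about 50 µmol photons per square meter per second and another at your screening intensity, adding any independent remade clones you have.

If the original stays green and the remake bleaches, the likeliest explanation is that another mutation causes the tolerance or suppresses the sensitivity. Screen isolates often carry extra insertions, deletions and point mutations. Cross the original to wild type and score 10 to 20 tetrads for both tolerance and your lesion. If they separate, sequence pools of tolerant and sensitive progeny. If the two parents already differ on your plates, suspect background instead and remake the mutant in the screen's own parent.

If tolerance follows the lesion, the alleles may differ. An insertion can leave a partly functional protein or remove neighboring genes, while your remake may be a clean null. Even a lost start codon, early stop or frameshift need not behave like a deletion, so a bleaching knockout doesn't rule out your gene. Sequence both loci and check the transcripts. If the lesions differ, recreate the original exactly in the screen's parent and test it beside both mutants at your screening intensity. If only one of several remade clones bleaches, it probably picked up damage during transformation, so use the others.

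If the original now bleaches too, look at conditions. Measure light and temperature at plate level, and check for changed lamps, a new trace element batch or different preculture conditions. Thin cultures moved straight from dim light bleach especially easily. A series of light intensities should show whether the threshold has simply shifted. If the original never outperforms its parent, check its identity by PCR and recover the oldest stock you have, since strains change during months on agar.

If you have a fluorometer, Fv/Fm after an hour or two of high light gives a useful same-day comparison.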